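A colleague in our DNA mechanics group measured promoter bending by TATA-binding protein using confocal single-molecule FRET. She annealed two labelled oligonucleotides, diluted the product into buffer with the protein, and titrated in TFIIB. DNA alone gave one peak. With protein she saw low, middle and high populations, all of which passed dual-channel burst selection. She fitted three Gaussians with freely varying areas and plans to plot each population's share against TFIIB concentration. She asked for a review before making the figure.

Her fit is appropriate, and she can make the figure. A middle population needs special handling when the DNA is mounted on origami, because protein and carrier together can generate density that appears unrelated to bending. In that setting, one checks whether the density disappears on a free duplex and persists throughout the origami series, and only then fixes its area as background.

Her sample consists of two annealed oligonucleotides in solution. It already is a free duplex, so there is no carrier to produce that background. Fixing the middle area or removing it from the total would hide changes that the titration is meant to measure.

She should keep all three areas free and calculate each share as A_i/(A_low + A_middle + A_high), with the usual residual checks and uncertainties from replicates. As in any FRET experiment, giving the middle population a particular structure is a further step, which requires considering dye effects and exchange during a burst. Plotting it as an observed population needs no change to her analysis.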